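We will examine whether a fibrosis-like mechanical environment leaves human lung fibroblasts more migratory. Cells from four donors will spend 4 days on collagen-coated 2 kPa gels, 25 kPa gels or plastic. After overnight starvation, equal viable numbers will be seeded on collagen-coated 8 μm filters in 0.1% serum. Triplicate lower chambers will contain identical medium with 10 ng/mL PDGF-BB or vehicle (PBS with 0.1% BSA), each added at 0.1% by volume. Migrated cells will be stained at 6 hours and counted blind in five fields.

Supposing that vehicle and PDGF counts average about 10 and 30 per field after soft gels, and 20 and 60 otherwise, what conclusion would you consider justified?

A filter assay counts cells that attach, squeeze through the pores and reach the underside. Vehicle wells measure baseline movement, while PDGF-BB wells add the response to an attractant. Because all cells are tested on the same collagen-coated filter, differences between groups reflect something carried over from their earlier culture.

Stiff substrates also encourage fibroblast proliferation, so could the higher counts simply reflect more cells? Growth during the four days is accounted for by seeding equal viable numbers. To create a twofold difference afterwards, essentially every stiff-conditioned cell would have to divide within six hours of being replated after starvation. These cells take roughly a day or more to complete a cycle, so division cannot plausibly explain the result.

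Provided the pattern holds across the four donors, which are the independent replicates, the justified conclusion is that conditioning on a fibrosis-like stiffness leaves lung fibroblasts more migratory than conditioning on a soft gel. About twice as many cross the filter, with or without PDGF, and the difference persists for at least the hours after transfer. The 2 versus 25 kPa comparison supports stiffness as the cause, since both are collagen-coated gels, and plastic produces no further increase.

PDGF raises migration threefold in every group, from 10 to 30 or from 20 to 60. Stiffness therefore increases overall migration while leaving the proportional response to PDGF unchanged.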